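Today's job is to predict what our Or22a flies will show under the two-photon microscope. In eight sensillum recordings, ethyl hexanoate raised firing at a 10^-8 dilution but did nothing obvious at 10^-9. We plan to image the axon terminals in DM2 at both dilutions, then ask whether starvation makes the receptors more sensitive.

An extra spike disappears in one neuron's spontaneous firing, but pooling N independent axons improves signal-to-noise by √N. Thirty-six axons would give up to sixfold in every trial, potentially beating my eight-cell average despite optical noise. I therefore expect a small signal at 10^-9.

Support for this is limited, so I'll check by measuring DM2 as one region, averaging repeats per fly, and looking for dose-dependent responses above solvent.

Starvation could also change terminal calcium independently of firing. I'll need spike dose-response curves from fed and starved flies before crediting the receptors.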